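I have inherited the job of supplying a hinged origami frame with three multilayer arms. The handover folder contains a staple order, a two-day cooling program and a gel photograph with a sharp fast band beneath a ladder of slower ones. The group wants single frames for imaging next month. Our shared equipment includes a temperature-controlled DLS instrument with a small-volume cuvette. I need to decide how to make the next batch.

A ladder like this can arise when frames finish folding early and then associate during many more hours in the warm mixture. Extending the program would feel cautious, but could make it worse. Three arms do not imply slow folding. Complex designs can finish in one to four hours, within a few degrees, sometimes above 60 °C. I need to find those degrees.

The DLS instrument will serve if I record static intensity. Free staples scatter little, whereas binding them roughly doubles the scaffold's mass, so folding should give a clear rise.

First, I will load about 20 µL of our ordinary mixture, with 10 nM scaffold and 100 nM staples in the usual buffer. I will denature at 65–67 °C, remembering that high initial readings may be bubbles.

Next, I will cool by 1 °C at a time and record for about 30 minutes per step. The steps with large rises define the window. I cannot substitute a melting curve, which would read too high, or a quick cooling scan, which would read too low.

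Then I will give each of those steps enough time to plateau: 10–30 minutes where the rise is fast, and about an hour where it keeps climbing.

The production program will be 15 minutes at 67 °C, the measured steps, and quick cooling to 4 °C. Leaving off the slow tail matters most, because that is where finished frames would sit warm.

Finally, intensity cannot tell monomers from aggregates. I will inspect the leading band, slower bands and wells on agarose, then extract and image the monomers. If frames are incomplete, I will revisit the window and dwells. If multimers dominate, I will cut warm time below the window. Support for this approach is qualitative and limited to a few designs, so I will promise no particular yield, and will allow that ours could need longer.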